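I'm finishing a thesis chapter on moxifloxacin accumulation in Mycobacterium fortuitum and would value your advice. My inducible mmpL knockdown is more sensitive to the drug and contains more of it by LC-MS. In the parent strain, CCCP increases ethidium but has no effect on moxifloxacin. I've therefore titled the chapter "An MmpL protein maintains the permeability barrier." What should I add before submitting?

Hold off on that title, because losing either a barrier or a pump could explain your knockdown. CCCP cannot settle it: a dose effective on ethidium can leave a drug unchanged despite genetic support for MmpL-mediated efflux. The generality of that behavior is unknown.

Your priority is a fixed-cell comparison. After 18–24 hours with or without inducer, put half of each culture into 4% paraformaldehyde for one hour. Incubate all samples with 20 µM moxifloxacin for four hours and wash twice with cold buffer. Normalize signals to your internal standard, then calculate pellet / (initial medium × optical density).

Across independent cultures, ask whether the induced/uninduced ratio remains above one after fixation. If so, your barrier interpretation gains support, although additional export remains possible. If the excess disappears, efflux is more likely, assuming uptake and breakdown do not need metabolism. Validate with ethidium after 2% fixation, where the CCCP response should vanish and a known wall defect should persist.

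Next, express guide-resistant mmpL with its operon partner, alongside a predicted inactive version at matching abundance. If only the functional version lowers moxifloxacin, you can claim that its activity is required, though direct transport remains unproven.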